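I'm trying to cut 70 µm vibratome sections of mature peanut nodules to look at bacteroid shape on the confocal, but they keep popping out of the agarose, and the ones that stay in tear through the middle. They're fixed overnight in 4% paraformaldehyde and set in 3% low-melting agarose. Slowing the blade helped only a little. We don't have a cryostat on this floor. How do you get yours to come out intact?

The likeliest problem is that 3% agarose is too soft to hold a firm nodule, so it rocks and tears.

1. Rinse off the fixative, shave a little from one side to give the agarose some grip, and blot well, since a wet surface won't hold.
2. Embed in 5 to 6% agarose, swirling the nodules in it for several minutes at about 40°C, then chill for 30 minutes.
3. Superglue a short block to the stage and cut in cold PBS with a new blade, at about 0.2 mm/s and 1 mm amplitude.
4. If centers still tear, they may be underfixed. Halve fresh nodules, vacuum infiltrate the fixative for 20 minutes, and cut at 100 µm.

Failing that, stain a razor cut half with SYTO 13 and image it face down on a coverslip, which is usually enough for bacteroid shape.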